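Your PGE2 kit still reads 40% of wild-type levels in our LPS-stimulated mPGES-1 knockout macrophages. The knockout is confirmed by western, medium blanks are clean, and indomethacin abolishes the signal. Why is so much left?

Some of it may not be PGE2. Activated macrophages release other prostanoids that can inflate a PGE2 ELISA, and the knockout diverts more PGH2 into them, so an abundant one can register even if the antibody binds it weakly. This is not seen with every kit or culture, so check it in yours.

Some is probably real PGE2 made without mPGES-1. LPS still induces COX-2 in the knockout, and the resulting PGH2 breaks down spontaneously within minutes to a mixture that includes PGE2. The other synthases, cPGES and mPGES-2, may contribute too. Indomethacin removes all COX products, so it cannot separate the two explanations.

First, rerun both genotypes at three or four dilutions, using only readings between about 20 and 80% B/B0. Wild-type samples near the top of the range can be underestimated, inflating the apparent residual. Nonparallel dilution in the knockout would suggest cross-reactivity, although parallel dilution and good spike recovery do not exclude it. On the same plate, run PGD2, PGF2 alpha, TXB2 and 6-keto-PGF1 alpha individually at 1 to 100 ng/mL.

The decisive test is LC-MS/MS on a few supernatants per genotype, with PGE2-d4 added before extraction and PGE2 and PGD2 chromatographically resolved. If it agrees with the kit, report the residual as mPGES-1-independent PGE2. If it reads much lower, use it for both genotypes, since their different lipid mixtures make a shared correction factor unreliable. Until then, call the signal immunoreactive prostaglandins.

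For your next stimulation, omit any added arachidonic acid, which exaggerates nonenzymatic formation, and collect at both 6 and 24 hours, since the genotypes usually separate further as mPGES-1 is induced.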